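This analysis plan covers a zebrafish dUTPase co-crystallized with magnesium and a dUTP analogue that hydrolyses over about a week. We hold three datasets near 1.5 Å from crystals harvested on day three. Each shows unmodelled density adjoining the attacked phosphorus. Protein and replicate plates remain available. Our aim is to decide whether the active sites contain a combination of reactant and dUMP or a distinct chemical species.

The customary product standard is a dUMP soak, but its phosphate can relax out of the reaction geometry and make a true mixture fit badly. We will therefore age the replicate plates without replenishment until omit maps show monophosphate alone, and pair that structure with reactant in refinement. Missing magnesium or leaving-group density will not disqualify a crystal, since the post-inversion pose can outlast both. Because its generality is untested, we will confirm the pose in several crystals and check whether it covers the unmodelled density better than a soak does.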